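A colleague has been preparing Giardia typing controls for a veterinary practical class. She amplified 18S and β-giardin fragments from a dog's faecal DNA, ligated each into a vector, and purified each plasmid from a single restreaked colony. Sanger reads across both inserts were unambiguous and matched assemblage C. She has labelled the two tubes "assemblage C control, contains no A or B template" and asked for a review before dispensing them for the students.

Approve the labels and let her dispense the controls. Her sequencing supports what she has written about these tubes.

The same claim would be unsafe on the original faecal extract. Several assemblages can coexist there, and the 18S and β-giardin reactions may both favour the dog-adapted one while B goes unseen. Matching C sequences would then leave zoonotic status open until a test capable of finding B had succeeded.

Here, each preparation came from one purified colony and consists of copies of one cloned insert. There is no competing Giardia template for a primer to neglect. Reading the insert therefore identifies the contents, and testing another locus such as glutamate dehydrogenase would achieve nothing, because that gene is in neither plasmid.

Only the usual housekeeping remains. She should measure the DNA concentrations, dilute to working strength, and make aliquots away from the PCR set-up bench. The traces should be filed with the plasmid maps, and the class should run a water control alongside them. The labels apply to the plasmids and make no claim about the donor dog.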